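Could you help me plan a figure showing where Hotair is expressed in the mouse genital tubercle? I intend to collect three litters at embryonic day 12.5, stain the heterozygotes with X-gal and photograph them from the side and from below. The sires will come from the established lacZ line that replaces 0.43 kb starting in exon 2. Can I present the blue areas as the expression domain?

The color comes from enzyme made by the engineered allele, so its meaning depends on which allele you have. The 2.3 kb Hotair replacement from exon 1 fails to report, even though it gives the knockout phenotype. Yours is the exon 2 line, which reports faithfully in the embryonic genital tubercle.

Cross your sires to wild-type females, genotype the yolk sacs, and fix and stain carriers with their wild-type littermates. Expect a blue tubercle and tail bud. Go ahead and present those areas as Hotair expression.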